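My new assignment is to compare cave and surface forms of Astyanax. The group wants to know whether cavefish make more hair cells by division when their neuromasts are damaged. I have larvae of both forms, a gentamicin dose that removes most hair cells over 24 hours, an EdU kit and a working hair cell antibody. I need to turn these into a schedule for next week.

My instinct is to damage first and label second, but the tissue has no reason to wait for my rinse. In zebrafish, proliferation is highest about 12 to 21 hours after acute injury. If these fish are similar, much of the DNA synthesis will happen in the gentamicin. Later EdU could show only background growth in both forms, or favor whichever responds more slowly.

So gentamicin and EdU go in together for the whole 24 hours, followed by two days in plain water. Each form also needs an EdU-only group. I'll start from the zebrafish concentration of 500 µM and check that it is tolerated.

I'm borrowing an inferred explanation with little direct evidence, so my first clutch goes to comparing pulses during the drug, after it and spanning both. Damage must raise labeling above controls before I compare forms.

I also want total hair cell counts before treatment, at washout and after recovery. Those will show regrowth independently of EdU, and whether cavefish simply have larger neuromasts to rebuild.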